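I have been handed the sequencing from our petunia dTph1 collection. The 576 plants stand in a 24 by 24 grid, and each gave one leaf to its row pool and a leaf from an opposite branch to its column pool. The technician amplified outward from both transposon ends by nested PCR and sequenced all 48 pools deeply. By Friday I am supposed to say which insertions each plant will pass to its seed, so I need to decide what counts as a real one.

First I'll sum reads from both ends and call sites above background in exactly one row and one column. Opposite branches make that meaningful, since somatic insertions should reach only one axis. I won't require both junctions or a heterozygote's typical count. Each junction amplifies with its own efficiency, and the differences compound every cycle, so real insertions can be faint or one-ended despite deep sequencing. The same junction behaves similarly across pools, which is why I can trust replication. I'll check inheritance in seedlings, including some weak and one-ended calls.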